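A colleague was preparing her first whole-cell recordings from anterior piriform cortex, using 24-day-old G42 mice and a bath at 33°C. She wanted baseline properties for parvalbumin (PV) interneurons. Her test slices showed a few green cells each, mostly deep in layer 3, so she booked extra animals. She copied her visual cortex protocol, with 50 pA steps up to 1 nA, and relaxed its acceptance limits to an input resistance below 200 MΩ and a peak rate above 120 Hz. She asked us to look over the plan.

The scarcity and depth of the green cells should change this plan. G42 labels only a subset of interneurons, and where labeling is sparse, that subset may be a different cell type. Its neocortical cells are fast-spiking, but in piriform cortex she should expect strongly adapting cells of about 450 MΩ, with 1.0 ms spikes and maximum rates near 70 Hz. Her relaxed limits would reject most healthy cells. We recommended five changes.

1. Compare the density and layering of the green cells with PV-Cre labeling or PV immunostaining. Expect roughly a quarter as many, concentrated in deep layer 3 and the endopiriform area.
2. Drop the two acceptance limits, and set each current increment to the desired voltage change divided by input resistance. Here 10 pA gives about 4.5 mV, so use 5–10 pA for passive properties and about 10 pA near rheobase, which lies around 70 pA. Sample at 20 kHz, and faster for fast-spiking controls.
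3. Patch green neocortical cells in the same slices. If they fire normally, poor slices or technique are unlikely to explain slow piriform cells.
4. Record piriform PV-Cre cells as a benchmark. For every cell, measure resistance, time constant, rheobase, spike half-width, maximum rate, sag, the ratio of last to first interspike interval, and interval variability. Convert each to a z-score by subtracting the pooled mean and dividing by the standard deviation, then cluster with Ward's method. If G42 cells group separately, they cannot represent the PV class.
5. Stain for PV, since its expression in these cells is unsettled.

For the baseline she actually wants, she should use PV-Cre, whose piriform cells are nearly all PV-positive. The expected values rest on limited evidence from young mice, especially for density and rheobase, so she should check them in her first preparations.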